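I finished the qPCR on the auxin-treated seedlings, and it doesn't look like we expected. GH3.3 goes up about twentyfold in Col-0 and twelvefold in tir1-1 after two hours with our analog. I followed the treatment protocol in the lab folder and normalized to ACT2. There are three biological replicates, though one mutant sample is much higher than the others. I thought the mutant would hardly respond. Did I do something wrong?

Probably not. A substantial response is expected in tir1-1, because the related AFB receptors still perceive auxin and induce GH3.3. Your result could reflect a partial reduction, but three replicates with one high value can't establish that yet.

I'd work through it in this order:

1. Check the high sample's raw Ct values, technical replicates and melt curves. A late ACT2 Ct suggests poor RNA or low input, while an unusually low untreated GH3.3 value can inflate the fold change. Rerun it with a second reference such as PP2AA3, and exclude it only for an identifiable fault. If it stays high, check that seed batch's genotype.

2. Plot individual delta Ct values and test the interaction between genotype and treatment on that scale, since fold changes exaggerate high values and hide baseline differences.

3. Repeat at lower doses, because a strong two-hour treatment can mask reduced sensitivity. Try your current dose, a tenth and a hundredth for 30 to 60 minutes, with four or five replicates, solvent controls and 1 µM IAA for comparison.

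If the genotypes still look similar, try tir1-1 afb2-3, or an afb5 mutant if your analog resembles picloram. A root elongation assay on about 50 to 100 nM 2,4-D is also a cheap check that your tir1-1 stock shows its expected resistance.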